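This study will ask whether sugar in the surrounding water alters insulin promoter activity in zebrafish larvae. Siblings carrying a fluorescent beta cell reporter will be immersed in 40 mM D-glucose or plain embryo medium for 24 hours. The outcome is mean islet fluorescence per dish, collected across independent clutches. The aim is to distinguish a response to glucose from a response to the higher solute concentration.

Every clutch will supply medium (W), D-glucose (D), L-glucose (L) and sorbitol (S) groups, with all solutes at 40 mM. L-glucose tests the need for metabolism, but it can mimic glucose, so sorbitol will be the osmotic reference. Assuming additivity, we will estimate osmotic (S − W), shared nonosmotic (L − S) and D-specific (D − L) components with confidence intervals. Whether L-glucose affects this reporter is uncertain, so each glucose will be tested directly against sorbitol. Equal glucose responses will be attributed to osmolarity only if sorbitol reproduces them.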